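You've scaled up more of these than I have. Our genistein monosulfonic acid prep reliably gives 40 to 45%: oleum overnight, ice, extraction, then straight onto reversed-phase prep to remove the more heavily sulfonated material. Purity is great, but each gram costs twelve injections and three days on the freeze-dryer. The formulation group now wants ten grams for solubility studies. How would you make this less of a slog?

First try converting the heavier material into product. Sulfonation is reversible, and hydroxyl-rich arenes can shed extra sulfonic acid groups within hours. Genistein may not, so stir some unneutralized, evaporated extract in acetonitrile/hexane at room temperature. Check all phases by HPLC at zero, one and three hours against an internal standard, watching for free genistein. If it converges on your isomer, crystallization may suffice.

Otherwise, I'd use a polystyrene resin such as HP-20 to avoid 120 injections. Try one gram of crude on about 100 mL of prewetted resin. Load the diluted quench, wash with water to remove acid and polysulfonated material, then step through 10, 25 and 50% methanol, checking fractions by HPLC. If the separation is poor, use a large C18 flash cartridge.

Also test salting out with sodium chloride, which could replace the column. Either way, concentrate, crystallize and vacuum dry, saving the freeze-dryer for stubborn material.

Agree on the counterion and solid form with the formulation group beforehand, because both affect solubility, and scale the oleum quench up in stages.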